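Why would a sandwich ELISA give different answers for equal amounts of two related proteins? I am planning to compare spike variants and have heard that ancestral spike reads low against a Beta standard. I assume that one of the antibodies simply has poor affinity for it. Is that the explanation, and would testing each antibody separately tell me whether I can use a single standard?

Separate binding tests won't settle it. With 875 capturing and 876 detecting, purified insect-cell ancestral spike reads around fourfold below its true concentration on a Beta curve, yet each antibody alone binds both well.

The cause is unresolved. Capture by 875 alters a distant domain in both variants, and that may obstruct detection more in one. The variants or lots could also differ in epitope exposure, glycosylation or integrity, regardless of capture.

You can get the concentrations right without knowing why. For that pair and those variants, expect the error and use two standards. Each should be intact, purified, prepared like your samples and quantified independently, for instance by A280.

How widely this extends to other pairs or proteins isn't known. For those, run duplicate dilution series of such references on one plate, and divide each apparent concentration on the shared curve by its known concentration. If the ratios stay within your tolerance of one, keep a single standard. If they don't, give each variant its own and confirm recovery with another known preparation.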